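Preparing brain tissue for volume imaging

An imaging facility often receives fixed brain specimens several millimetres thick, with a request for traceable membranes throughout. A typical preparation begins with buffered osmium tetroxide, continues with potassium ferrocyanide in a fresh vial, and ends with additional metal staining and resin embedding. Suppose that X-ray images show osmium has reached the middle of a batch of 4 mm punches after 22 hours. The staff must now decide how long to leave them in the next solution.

Establish the ferrocyanide time independently of the osmium time. This solution can wash osmium out, working inward from the surface, and very extended treatment at room temperature can make tissue crumble. Cutting it too short, however, leaves thick specimens unevenly stained. A penetration formula cannot balance these risks.

A validated procedure matched to the specimen settles the matter, provided that its temperatures, rinses and later osmium steps are all retained. For 2 mm brain blocks, 17–22 hours at room temperature with osmium afterwards can succeed, though some laboratories find damage beyond about 12 hours. Neither figure is a rule for 4 mm punches.

Without such a procedure, run a pilot:

1. Immerse spare punches in buffered 2.5% ferrocyanide at room temperature.
2. Withdraw them at, for example, 90 minutes and 6, 12, 18 and 24 hours.
3. Hold all later processing constant.
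4. Inspect edge and centre by electron microscopy, because X-ray density does not establish membrane contrast.
5. Adopt the shortest adequate time. Bleached rims suggest overexposure, and indistinct central membranes suggest underexposure.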